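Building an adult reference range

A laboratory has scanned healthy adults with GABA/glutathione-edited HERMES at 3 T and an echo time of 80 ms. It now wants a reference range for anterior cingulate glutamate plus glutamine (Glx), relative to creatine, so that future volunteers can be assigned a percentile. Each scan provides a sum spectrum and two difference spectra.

Build the range from short-TE PRESS acquired in that voxel. The HERMES sum spectrum uses every transient without subtraction, yet its Glx usually has a larger between-subject coefficient of variation (SD/mean) than Glx from the GABA difference spectrum, and it can track linewidth. Neither reliably orders adults as PRESS does. Since percentiles depend on order, rescaling cannot rescue them. Without PRESS, report difference-spectrum Glx as exploratory and use the sum as a sensitivity analysis. Findings differ among laboratories, so check both estimates' variation and correlation with linewidth locally.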